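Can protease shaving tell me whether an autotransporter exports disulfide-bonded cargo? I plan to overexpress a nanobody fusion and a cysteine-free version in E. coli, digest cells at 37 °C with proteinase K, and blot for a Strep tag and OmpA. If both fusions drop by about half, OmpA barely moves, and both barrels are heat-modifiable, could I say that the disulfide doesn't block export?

Best answer: You are using a firmly held component to certify that a treatment spared loosely held ones. Treatments that overreach tend to take the loose ones first. Split ribosomes with EDTA, for instance, and their RNA remains whole while some real ribosomal proteins drift away and look unrelated.

Your firmly held component is OmpA. A fusion that stalls could disturb the envelope and be digested internally, so blocked export would look like successful export. Heat modifiability doesn't help, because it shows a folded barrel without locating the cargo.

So you couldn't say that yet. A nearly unchanged OmpA band is compatible with losing almost half of a soluble periplasmic protein such as SurA, which is as large as your proposed effect. Probe SurA in the mock and digested samples for each fusion separately. Claim export only where the fusion falls clearly further than SurA, and where unpermeabilised cells also stain for the tag.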